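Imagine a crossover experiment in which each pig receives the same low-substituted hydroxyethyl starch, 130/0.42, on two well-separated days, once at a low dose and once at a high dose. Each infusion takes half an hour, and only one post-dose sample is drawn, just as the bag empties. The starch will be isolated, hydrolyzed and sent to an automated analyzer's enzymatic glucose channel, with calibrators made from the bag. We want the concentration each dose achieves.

Now, you may feel safe because we sample so promptly. But the pig has been metabolizing starch since the first drop went in. By the end of an infusion like this, an enzymatic result can sit about twenty percent below a total-glucose result. We think that is because the lightly substituted material disappears early.

Does automation help? It doesn't, because the analyzer's enzymes still recognize only unsubstituted glucose. Give them starch more substituted than the calibrator and they return a very repeatable underestimate. Nor does the crossover rescue us, since we want actual concentrations and both visits are exposed to the problem.

So take half a milliliter of hydrolysate to the fume hood. Add five milliliters of 0.6 molar o-toluidine in acetic acid, boil for twenty minutes, cool, and read at 405 nanometers beside your calibrators. This reaction picks up the substituted units as well. We infer its better accuracy from that, so check it with pre-dose blanks and freshly spiked cold plasma. Even when your first sample is your only sample, measure its total glucose.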